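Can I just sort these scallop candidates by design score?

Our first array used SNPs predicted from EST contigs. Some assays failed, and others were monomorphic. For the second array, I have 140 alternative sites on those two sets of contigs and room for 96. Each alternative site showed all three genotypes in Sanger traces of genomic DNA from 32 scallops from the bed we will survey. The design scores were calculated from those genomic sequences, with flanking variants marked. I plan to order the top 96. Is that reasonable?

SNPs predicted from one transcript alignment share their evidence, so a few bad reads or one rare haplotype can create several useless candidates together. When that alignment is your only support, a monomorphic result is a reason to put the contig's other sites last. A failed assay carries little such warning.

Your alternative sites, however, have each shown both homozygotes and the heterozygote in genomic DNA from your target population. You already know that they vary, independently of the EST reads. Whatever produced the earlier monomorphic predictions no longer bears on these sites, and penalising their contigs would only cost you good assays.

So yes, sort all 140 by design score and order the best 96, treating both sets of contigs alike. The main uncertainty left is whether each assay will work, which is what the score addresses. Make the usual check that the oligos avoid your marked variants and any binding sites that failed before. Include some of the sequenced scallops on the first plate so you can confirm the genotype calls.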